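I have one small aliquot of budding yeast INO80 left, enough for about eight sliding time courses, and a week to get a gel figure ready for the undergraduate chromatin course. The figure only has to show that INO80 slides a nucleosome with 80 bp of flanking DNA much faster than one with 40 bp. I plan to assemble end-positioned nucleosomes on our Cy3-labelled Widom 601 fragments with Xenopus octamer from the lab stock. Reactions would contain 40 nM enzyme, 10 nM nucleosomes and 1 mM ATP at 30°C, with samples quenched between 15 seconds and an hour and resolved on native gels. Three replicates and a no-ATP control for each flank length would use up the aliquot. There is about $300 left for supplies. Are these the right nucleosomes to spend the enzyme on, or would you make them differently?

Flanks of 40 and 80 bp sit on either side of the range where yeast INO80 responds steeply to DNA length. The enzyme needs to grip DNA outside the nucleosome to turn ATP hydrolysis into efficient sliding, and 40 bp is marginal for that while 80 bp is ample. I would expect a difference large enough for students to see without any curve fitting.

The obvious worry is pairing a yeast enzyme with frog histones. If you wanted native rates, or were drawing conclusions about histone contacts or the enzyme's active conformation, I would want yeast histones, because sequence differences could affect all of those. Your figure only compares two lengths of DNA beside an identical core. Frog histones might change how fast both substrates move, but a 40 bp flank will still give the enzyme less DNA to hold than an 80 bp flank.

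The rest of the design should make that easy to see. The 601 sequence gives a clean starting position, and movement toward the center slows a nucleosome on a native gel. With excess enzyme and time points spanning 15 seconds to an hour, the 80 bp starting band should disappear well before the 40 bp one does. The no-ATP lanes cover any shift that does not need hydrolysis.

I would use the Xenopus stock and spend the aliquot exactly as you propose, on three replicates and one control for each length. There is no need to buy anything else.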